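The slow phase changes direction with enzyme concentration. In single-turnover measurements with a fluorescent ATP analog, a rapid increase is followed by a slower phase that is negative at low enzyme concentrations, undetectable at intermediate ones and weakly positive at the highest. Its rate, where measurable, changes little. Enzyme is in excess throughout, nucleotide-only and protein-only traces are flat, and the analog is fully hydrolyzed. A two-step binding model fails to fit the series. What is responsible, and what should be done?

Most likely the slow phase reports hydrolysis or a conformational change that limits it, and its sign depends on whether the product stays bound. This happens if the ADP analog binds more weakly than the ATP analog but is slightly brighter when bound. At low enzyme it dissociates and fluorescence falls, at high enzyme it stays bound and fluorescence rises, and in between the effects cancel. The rate changes little because the same step sets the pace throughout.

1. Titrate the ADP analog with enzyme under identical conditions to get its affinity and bound brightness. This is the quickest test, since the curve should reproduce your kinetic endpoints.
2. Measure cleavage by acid quench at low, crossover and high enzyme. It should match the slow rate and continue where the phase vanishes.
3. Chase bound ADP analog with about 1 mM unlabeled ADP to get its dissociation rate.
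4. Fit all traces globally to binding, cleavage and reversible product release, with separate brightnesses for free nucleotide, bound substrate and bound product. Keep the crossover trace, which is a useful constraint.
5. For a clearer rise, use enzyme well above the product's Kd, or switch to an analog whose diphosphate binds more tightly.

If the titration misses the endpoints, repeat it with phosphate in case the bright complex retains both products. An isomerization that limits cleavage will also match the quench rate, so test for one using ATPγS with the same label, checking that hydrolysis is negligible during the trace. A persisting slow rise supports adding a step before cleavage, but first repeat with a single isomer if your analog is a mixture.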